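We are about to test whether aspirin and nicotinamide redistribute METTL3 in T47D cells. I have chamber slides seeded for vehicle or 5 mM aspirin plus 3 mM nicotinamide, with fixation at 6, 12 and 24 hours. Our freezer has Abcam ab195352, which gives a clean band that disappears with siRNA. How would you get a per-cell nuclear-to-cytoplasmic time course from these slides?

Order Proteintech 15073-1-AP for the staining before you treat anything. Although ab195352 recognizes both pools on a western, it is nearly blind to cytoplasmic METTL3 on slides. Your time course could stay flat while the protein moves, and your siRNA test would give no warning.

Pick the new antibody's dilution by how well it distinguishes normal from silenced cells, both inside and outside the nucleus. Use your 24-hour treatment as the candidate positive control, confirming it independently: harvest matching dishes for every condition and blot unfractionated, nuclear and cytoplasmic samples, including purity markers. Ideally, also rescue depleted cells with tagged METTL3 and see whether both stains report the same movement.

Once you can see the confirmed shift, subtract each compartment's background from its mean and divide nucleus by cytoplasm, cell by cell. Graph both intensities beside the ratio. The trend should follow the blots, even if the values differ.

Keep those controls, because the antibody recommendation traces to just one group and needs checking with your lot and cells.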